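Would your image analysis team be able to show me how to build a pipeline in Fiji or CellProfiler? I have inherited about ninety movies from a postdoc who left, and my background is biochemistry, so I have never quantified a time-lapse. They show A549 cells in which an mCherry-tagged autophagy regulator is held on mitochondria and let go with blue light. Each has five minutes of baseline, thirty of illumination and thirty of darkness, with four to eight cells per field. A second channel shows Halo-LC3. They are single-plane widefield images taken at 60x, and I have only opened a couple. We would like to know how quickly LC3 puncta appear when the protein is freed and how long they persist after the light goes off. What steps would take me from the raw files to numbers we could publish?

I can't arrange a session with a team, but you can build this in Fiji. Develop it on five varied movies first.

1. Import with Bio-Formats, check pixel size and timestamps, and log each movie's experiment date and illumination frames.
2. Subtract background and outline each cell, using Cellpose if they move much. Exclude dividing, dying or defocused cells by rules set beforehand.
3. Confirm release and recapture in each cell by measuring bleach-corrected mCherry in cytoplasm free of mitochondria. This sounds like LOVTRAP, whose anchor can aggregate and leave cargo free in darkness, mimicking a lasting LC3 response. Calculate recovery as (lit − final)/(lit − baseline), and check that mCherry returns to mitochondria.
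4. Detect LC3 puncta with TrackMate's LoG detector, starting near 0.7 micrometres diameter. Compare with hand counts in about twenty frames, including late ones, since bleaching can mimic disappearance.
5. Freeze the settings and batch process, exporting counts per cell per frame.
6. Subtract each cell's baseline, then measure time to half-maximal rise and time to fall halfway after light off. For the fall, use only cells that pass a preset recovery cutoff, and report how many you excluded. If counts stay high, report the fraction remaining at thirty minutes. Individual punctum lifetimes need tracking, with frames roughly ten seconds apart or less.
7. Plot all cells, but run statistics on independent experiment means.

Look for no-light and illuminated cargo-free controls, since blue light can itself induce autophagy. Claiming increased formation also needs a flux experiment, such as bafilomycin treatment.

CellProfiler is a good alternative if you want batch counting without scripting. Your five trial movies are ideal material to take to a local imaging facility.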